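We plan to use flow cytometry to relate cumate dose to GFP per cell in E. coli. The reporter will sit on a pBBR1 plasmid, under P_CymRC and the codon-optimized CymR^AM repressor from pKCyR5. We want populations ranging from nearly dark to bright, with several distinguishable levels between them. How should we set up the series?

Each cell's signal is autofluorescence plus uninduced expression plus the cumate response. Subtracting the uninduced signal shifts the numbers but leaves that GFP in the cells, so the circuit itself must change.

CymR^AM's substitutions, S110G and A171V, raise uninduced expression and together make the response strong at low doses, crowding your intermediate levels. Restore both Ser110 and Ala171, keeping P_CymRC and the codon-optimized gene. This gives a wider dose response and less background than either the evolved or the canonical circuit, though some remains. Then run 2.5 to 200 µM cumate beside an equal-volume ethanol control.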